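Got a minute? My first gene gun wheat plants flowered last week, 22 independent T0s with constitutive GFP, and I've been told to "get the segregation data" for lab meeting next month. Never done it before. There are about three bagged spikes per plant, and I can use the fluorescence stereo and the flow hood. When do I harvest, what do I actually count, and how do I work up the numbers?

Harvest one spike per plant about 20 days after flowering and score the T1 embryos, leaving the rest to ripen.

Surface-sterilise the grains, excise the embryos in the hood and plate on half-strength MS. Count GFP-positive and negative embryos alongside wild-type ones, then confirm in the roots three to five days later. Include dark grains and record each endosperm separately, since it can glow even when the embryo doesn't, inflating whole-grain counts. Aim for 40 to 50 per T0, using a second spike if needed, and pot up positives you want.

Test each T0's embryo counts separately against 3:1 by chi-square, summing (observed minus expected) squared over expected for both classes. Below 3.84 is consistent with one expressing locus, though not necessarily one copy. Around 15:1 suggests two loci, while excess negatives suggest chimerism, silencing or poor transmission. Present the tissue scored, raw counts, percentage positive and chi-square for each line.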